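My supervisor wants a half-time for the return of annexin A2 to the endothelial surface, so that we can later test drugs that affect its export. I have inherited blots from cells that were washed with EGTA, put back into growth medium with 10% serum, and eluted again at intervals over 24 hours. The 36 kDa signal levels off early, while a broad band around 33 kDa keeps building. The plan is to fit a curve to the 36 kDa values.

I cannot fit those values yet. The upper band reflects arrival minus losses, including N-terminal clipping, so its early plateau could make recovery look faster and smaller than it is.

Adding only a plasmin inhibitor is tempting, since annexin A2 promotes plasmin formation. But much of the lower band may come from a chymotrypsin-like activity, probably in our serum. Plasmin's product is nearly the same size, which could explain the breadth of the band. Whichever enzyme I block, the other will go on cutting, so I need to block both.

1. I will strip with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C.
2. From time zero, the recovery medium will contain 30 µM chymostatin plus 0.66 µM α2-antiplasmin. Chymostatin is short-lived in water, so it goes in fresh. I will stop by 24 hours, the reported span of tolerance.
3. Companion wells will get each inhibitor singly or neither. I will examine unstripped cells separately, because plasmin contributes more visibly after stripping.
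4. At each time, I will elute with EGTA and probe with a C-terminal antibody, spreading out the 30–36 kDa region. Stripped-cell lysate will mark the intact protein.
5. I will accept the series only if the smaller forms are very faint. A band that merely sharpens or moves suggests continued cutting.
6. I will check our serum and supplement with a chromogenic chymotrypsin substrate, and take even a weak signal seriously.
7. I will spin the medium at 2,000×g for 5 minutes, spin that supernatant at 17,000×g for 30 minutes, and blot the pellet. Plasmin inhibitors, even in this pair, can increase release of membrane-bound annexin A2 and so alter my curve.

Then I can fit the half-time and report it as recovery under inhibition, with the released pool alongside. The approach has only qualitative support from one line, so I will repeat the controls for each serum lot.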